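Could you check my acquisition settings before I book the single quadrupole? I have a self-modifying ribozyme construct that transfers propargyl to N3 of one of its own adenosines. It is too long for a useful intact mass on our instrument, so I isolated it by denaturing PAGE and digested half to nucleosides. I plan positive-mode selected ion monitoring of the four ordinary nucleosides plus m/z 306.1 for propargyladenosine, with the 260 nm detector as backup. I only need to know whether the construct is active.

Those settings could make an active construct look dead on both detectors. An N3 alkyl group exposes C2 to attack by water, which opens the six-membered ring. With propargyl, the formamide goes on to deformylate during gel purification, leaving an aminoimidazole 10 Da lighter than your target. That nucleoside seems to absorb poorly at 260 nm and can hide under guanosine.

Here is what I would run.

1. Make m/z 296.13 your main product channel. Keep 306.12 for the closed ring and add 324.13 for the formamide, though I expect little or none of either.
2. Digest a fresh, unpurified reaction and a no-cofactor control too. The fresh sample is your best chance of seeing 306.12. The conversion rate is unknown and digestion takes time, so record all three channels throughout.
3. Should 306.12 survive in the purified sample, compare its retention time with N1, N6 and 2′-O propargyl standards, because those isomers are stable.
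4. React some undigested RNA with biotin azide under copper catalysis and look for a streptavidin gel shift. The deformylated product still clicks.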